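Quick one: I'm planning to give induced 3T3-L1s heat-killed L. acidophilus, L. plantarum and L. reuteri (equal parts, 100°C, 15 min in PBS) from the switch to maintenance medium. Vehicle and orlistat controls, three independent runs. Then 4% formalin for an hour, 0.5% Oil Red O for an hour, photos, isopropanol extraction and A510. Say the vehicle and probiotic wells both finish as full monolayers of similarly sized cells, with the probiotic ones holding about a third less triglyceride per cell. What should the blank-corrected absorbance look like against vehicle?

Let's follow the fat from the droplet to the plate reader. We start with two full monolayers of similarly sized cells, so cell numbers are about equal, and a third less triglyceride per cell means a third less per well. Killing by the bacteria could mimic that, but we'd need to lose about a third of the cells, which doesn't fit those monolayers. Any orlistat toxicity stays in its own wells and can't affect this comparison.

Formalin then fixes the protein around the droplets and leaves the triglyceride in place. With the usual working stain, diluted to about 60% isopropanol and filtered, the dye partitions into the droplets roughly in proportion to their volume. We wash with water, take our photos and extract the retained dye into isopropanol. Both sets of wells go through the same steps, so proportional losses cancel.

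What else could carry dye into that extract? Some bacteria may stay stuck to the monolayer, but lactobacilli don't store appreciable neutral lipid, and their membranes are a tiny sink beside adipocyte droplets. To erase the difference, they would have to hold a third as much dye as the entire vehicle well, which is implausible. Plastic and non-droplet cell material also retain a little, and an isopropanol blank won't subtract that. If this background is roughly a tenth of the vehicle signal, our ratio moves only from 0.67 to 0.70.

So we should expect the probiotic wells to read about two-thirds of vehicle, roughly 0.65–0.75 times its blank-corrected A510. A vehicle reading of 0.90 would put them around 0.60–0.65, with visibly less red in the photos. As long as we read the extracts within the instrument's linear range, that drop fairly reflects less fat stored per cell.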